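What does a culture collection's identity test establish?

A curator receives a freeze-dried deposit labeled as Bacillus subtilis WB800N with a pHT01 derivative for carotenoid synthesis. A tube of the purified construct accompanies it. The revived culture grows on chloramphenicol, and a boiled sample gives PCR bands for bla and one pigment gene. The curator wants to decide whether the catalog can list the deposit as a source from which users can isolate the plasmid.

Begin with the cells that could produce these observations. WB800 and WB800N have a pBR322-derived plasmid embedded at ispA, contributing bla, the ColE1 origin, much of tetA, and cat, which is broken by neo in WB800N.

During natural transformation, DNA enters as linear single strands. Rebuilding a plasmid usually requires a rare multimer, but recombination with the embedded sequences provides another way to survive selection. Four states must therefore be considered.

| State | bla PCR | Resistance | Insert PCR | Free plasmid |
|---|---|---|---|---|
| Untransformed | Yes | No | No | No |
| Marker acquired alone | Yes | Yes | No | No |
| Cassette integrated | Yes | Yes | Yes | No |
| Vector replicating | Yes | Yes | Yes | Yes |

The bla result separates nothing, and the curator's combined results fit both of the last two rows. Only the final column distinguishes them, so the test must detect the free molecule.

1. Because the deposit could be mixed, streak it and take several colonies. Process untransformed WB800N alongside them throughout.
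2. Eliminate marker-only clones by PCR across a vector-insert junction.
3. Patch onto neomycin. Replacement of the broken cat removes neo, so sensitivity is a warning, although other integration events preserve resistance.
4. Weaken the cell walls with 1 mg/mL lysozyme for 30 minutes at 37 °C and isolate plasmid DNA.
5. Compare intact and restriction-digested samples with the supplied construct on a gel. Free plasmid and a complete matching digest, both lacking in the host, establish the last row.
6. If bands are too faint, recover plasmids in E. coli and digest several. This is less conclusive, because integrants can occasionally release circles.
7. Bank and list only passing isolates, and retest after production cultures or if pigment yield declines.

The last two states can coexist. Excluding that requires chromosome-vector junction tests or de novo genome assembly. This reasoning also gives no frequency for each state, so each isolate has to be examined.

If none passes, put the supplied construct into a host free of vector remnants, such as KO7, which removes the source of the ambiguity.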